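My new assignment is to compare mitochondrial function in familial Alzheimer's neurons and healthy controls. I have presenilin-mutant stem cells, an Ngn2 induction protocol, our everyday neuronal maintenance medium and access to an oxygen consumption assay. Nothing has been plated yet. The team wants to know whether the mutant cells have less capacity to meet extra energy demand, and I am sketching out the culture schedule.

What I feed them could decide the answer, since antioxidant-rich maintenance medium can disguise a shrinking respiratory reserve. I'll base the main comparison on B-27 minus antioxidants, starting on day 5 for both genotypes, and measure on days 12 and 20. Co-inducing miR-9/9* and miR-124 could expose a shortfall at the first time point, but with plain Ngn2 I should wait for the second before judging. The evidence is thin and varies across labs, so I'll carry fully supplemented wells alongside to see whether the medium matters here.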